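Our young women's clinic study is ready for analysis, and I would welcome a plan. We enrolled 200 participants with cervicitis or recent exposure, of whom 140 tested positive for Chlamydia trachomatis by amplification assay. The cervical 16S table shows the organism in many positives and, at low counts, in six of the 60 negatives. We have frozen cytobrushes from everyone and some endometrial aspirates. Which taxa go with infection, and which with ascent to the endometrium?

Most people would first delete the reads in those six women, reasoning that sequencing cannot find what a far more sensitive assay missed. Yet the assays may not have received the same organisms. Low burden or a different swab or site could leave the diagnostic tube empty, and deleting the reads would then hide infected women among your controls. Work through these steps instead.

1. Calculate the share of negatives expected to be infected, p(1−Se)/[p(1−Se)+(1−p)Sp]. Your prevalence p is about 0.70. With specificity Sp near one, a clinical sensitivity Se of 0.95 gives about 10%, and values from 0.98 to 0.90 give about 4–19%. Your six in 60 fit comfortably.

2. Search all 200 libraries for the organism's sequence variants before abundance filtering, making sure your database assigns each one. Inspect the blanks and plate map too. Contamination stays a leading explanation if blanks carry comparable counts or the reads follow strongly positive neighbors.

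3. Make separate extractions from each discordant woman's cytobrush and any aspirate, and test them by replicate C. trachomatis qPCR. This step decides the labels. Most will probably confirm, though the evidence for that is modest. Include blanks and participants negative on both assays, because similar positivity in those participants would make the confirmation unconvincing.

4. Move confirmed participants to the infected group, remembering that DNA does not establish viability. Determine endometrial status independently. Women for whom it is unknown belong in the infection comparison but not the ascent comparison.

5. Leave all 140 clinical positives as infected. Sequencing is much less sensitive overall, so many will have no reads.

6. Check by Spearman correlation that read abundance increases with qPCR burden in infected participants. Moderate agreement is all you should expect.

Then run both taxon comparisons, repeating them with the clinic's labels to show how much reclassification matters.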